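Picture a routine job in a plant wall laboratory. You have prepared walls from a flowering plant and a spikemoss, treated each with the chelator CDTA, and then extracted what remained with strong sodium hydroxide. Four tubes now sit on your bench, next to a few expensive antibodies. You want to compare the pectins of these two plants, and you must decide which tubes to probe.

Make sure every pectin antibody meets the spikemoss alkali extract, and pilot both extracts from both plants. Experience with flowering plants points you toward CDTA, but spikemoss gives up its pectin epitopes mainly in sodium hydroxide, for reasons we don't yet know. Look only in CDTA and you may wrongly declare them missing. Keep JIM5 in, too. Although alkali removes methyl esters, JIM5 can still detect homogalacturonan after four molar sodium hydroxide. Labs differ on how well, so pair it with LM19, which binds the unesterified form.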